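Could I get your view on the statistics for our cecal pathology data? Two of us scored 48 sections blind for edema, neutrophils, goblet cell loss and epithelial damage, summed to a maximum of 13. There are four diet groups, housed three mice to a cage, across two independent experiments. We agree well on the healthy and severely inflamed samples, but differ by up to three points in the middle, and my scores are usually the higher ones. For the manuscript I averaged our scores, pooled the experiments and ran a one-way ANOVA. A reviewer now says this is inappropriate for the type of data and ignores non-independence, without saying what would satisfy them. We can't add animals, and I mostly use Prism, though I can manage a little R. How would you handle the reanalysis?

I'd fit an ordinal mixed model, which answers both objections: the scores are ordered categories, and cagemates aren't independent. Diet was assigned by cage, so assuming one section per mouse, you have 16 experimental units, or four per diet.

In R's ordinal package, use one row per section per scorer, make score an ordered factor, and give every cage and mouse a unique ID. Then fit clmm(score ~ diet + experiment + scorer + (1|cage) + (1|mouse), data = d). The scorer term accounts for your higher scoring. Test diet against the same model without it, then use emmeans for your planned comparisons with Holm correction, reporting odds ratios and confidence intervals.

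With so few cages, the model may be unstable or optimistic, so back it up by permuting diet labels among cage means within each experiment. That can be your main analysis if the model won't converge. In Prism, the nearest option is two-way ANOVA on cage means with diet and experiment as factors, though that only partly answers the ordinal objection.

Report scorer agreement as a weighted kappa, and keep the original blinded scores. Plot individual mice with cage means overlaid and experiments marked, so the reviewer can see whether the effect repeats. Some p-values may rise, in which case report the effect sizes and soften those claims.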